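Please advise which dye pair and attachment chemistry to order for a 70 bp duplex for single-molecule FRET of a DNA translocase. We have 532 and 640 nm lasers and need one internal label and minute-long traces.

I would order Cy3B as donor and ATTO 647N as acceptor, each coupled as an NHS ester to an amino-modified oligo. They suit your lasers, are bright and stable enough for minute-long traces, and Cy3B largely avoids the brightening that Cy3 shows when a protein approaches.

Use amino-C6-dT for the internal Cy3B and a 5' amino-C6 linker on the complementary strand for ATTO 647N. Base attachment leaves the backbone intact, whereas the usual internal Cy3 and Cy5 modifications interrupt it and can stall a motor. Put the internal dye on the non-tracking strand, if known. A separation of 12 to 15 bp suits an assay in which the dyes move apart, and 20 to 25 bp one in which they approach. Both assume that your enzyme unwinds or loops the DNA; for simple translocation, one dye needs to go on the protein.

Add biotin-TEG at the end away from enzyme loading, and request HPLC purification after coupling, with a mass check. A 250 nmol synthesis is usually ample. Order unlabelled strands too, so you can test whether either dye slows the enzyme.

ATTO 647N is hydrophobic and can stick to proteins or surfaces. If that happens, Alexa Fluor 647 is less sticky but bleaches sooner, while LD655 offers excellent stability at a higher price. ATTO 550 is a reasonable donor if your supplier lacks Cy3B.

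Image on PEG-passivated slides with 2 mM aged Trolox, 2.5 mM protocatechuic acid and about 50 nM protocatechuate dioxygenase, choosing a nuclease-free preparation. Start at 100 ms per frame with the lowest green power that resolves your states, and use brief red pulses at the beginning and end to check the acceptor. Measure bleaching without enzyme first, aiming for a lifetime of several minutes.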